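An edit aimed at one property often takes another with it, because both rest on the same piece of protein. Two things I've been reading make the point.

In disordered regions, people replace phosphorylation sites with alanine while carefully sparing the cores of nearby binding motifs. Partner binding can weaken anyway, probably because the partner also touches neighbouring residues. The damage then gets attributed to the missing phosphates.

In the energy sensor AMPK, made in bacteria, swapping one cysteine also removes a phosphate that stabilises a drug-binding pocket. Possibly oxidation of the cysteine drives that self-phosphorylation. The mutant can look unresponsive to drugs although the enzyme works. In both cases, the change is larger than its label.

Now for my own job.

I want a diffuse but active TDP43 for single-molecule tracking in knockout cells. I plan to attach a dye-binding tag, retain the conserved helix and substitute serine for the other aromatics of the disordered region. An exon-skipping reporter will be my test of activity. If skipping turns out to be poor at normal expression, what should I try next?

My protected helix corresponds to the motif core, and the surrounding aromatics to the neighbours assumed to be expendable. As with the cysteine, I could lose something I never meant to touch. Poor skipping would tempt me to decide that diffuse TDP43 is inactive and to abandon the tracking. AMPK's phosphate can be put back with a kinase, but my repair has to be in the construct.

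The analogies can't tell me which residues to restore. That is a known fact about TDP43: its two flanking tryptophans support exon skipping even when the helix is present, and condensation continues without them. So I'll restore both, along with the tyrosine, leaving only the phenylalanines changed to serine. That is enough to stop condensation while keeping most skipping. Before tracking, I'll confirm both with my tag attached, against wild type at the same nuclear concentration.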